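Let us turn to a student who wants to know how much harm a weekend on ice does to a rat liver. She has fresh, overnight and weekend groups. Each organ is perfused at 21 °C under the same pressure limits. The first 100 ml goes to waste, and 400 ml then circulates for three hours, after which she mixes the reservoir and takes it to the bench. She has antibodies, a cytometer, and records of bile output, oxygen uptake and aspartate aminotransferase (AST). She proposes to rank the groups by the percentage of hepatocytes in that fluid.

Before approving a plan like this, ask when the cells were collected. Trouble arises when the sample is the first fluid to leave a cold-stored liver. Severely injured organs give up their intact hepatocytes later in perfusion, so an opening sample can make them look healthier than moderately injured ones. Her sample, though, is the mixed reservoir after three hours. The late arrivals are already in it, and she should go ahead as proposed.

Here is the bench work. Within an hour of collection, she concentrates the cells at 200 g. She stains for nuclei, for the hepatocyte marker ASGR1, for the leukocyte marker CD45 and for the endothelial marker SE1. At the cytometer she gates whole nucleated cells, which keeps fragments out of the count. Cells that carry ASGR1 and lack both CD45 and SE1 are her presumed hepatocytes.

Next she divides that count by the number of all nucleated cells and multiplies by 100, giving one value per liver. She reports absolute counts as well. Why both? Injured livers can shed fewer cells overall, particularly fewer leukocytes, and a shrinking denominator raises a percentage by itself.

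Then she compares the three groups, showing every liver as a point, and reads the result in the ordinary way: a higher share indicates more injury. She checks it against her other records, expecting the share to climb with AST and to drop as bile output and oxygen uptake rise.

Finally, she keeps her conclusion modest. This measure rests on little evidence, all from rats, and livers treated alike can differ considerably. She can say which group fared worst, but she has no cutoff that tells her whether a particular liver would survive transplantation.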